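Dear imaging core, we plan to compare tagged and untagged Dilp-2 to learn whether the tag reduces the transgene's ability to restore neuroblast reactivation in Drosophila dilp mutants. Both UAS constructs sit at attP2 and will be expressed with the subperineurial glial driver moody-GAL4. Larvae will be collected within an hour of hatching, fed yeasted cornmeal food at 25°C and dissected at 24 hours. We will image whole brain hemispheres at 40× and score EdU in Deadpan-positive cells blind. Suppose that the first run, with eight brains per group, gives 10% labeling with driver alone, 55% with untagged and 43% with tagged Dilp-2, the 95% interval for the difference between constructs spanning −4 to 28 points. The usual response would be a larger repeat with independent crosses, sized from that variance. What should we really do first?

The interval allows anything from a slight advantage for the tag to a 28-point loss, against an untagged rescue of 45 points. That leaves the question open, so I need to decide whether more brains would settle it or merely repeat a flaw.

Could insertion position explain a difference? Both constructs are at attP2 under the same driver, so I can let that go. The tag might alter peptide stability, processing or secretion, but each would be a way of reducing the transgene's ability to rescue, which is exactly what is being tested. Measuring them would help explain a deficit once one is established.

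Is the driver or timing wrong? Subperineurial glia are a relevant source of insulin-like peptides for reactivation, and the rise from 10% to 55% indicates that the system works. Overexpression could conceal a modest loss of potency per molecule, but the claim concerns these transgenes, and 55% labeling gives me no particular sign of a ceiling. Collection within an hour of hatching, with fixed food and temperature, limits staging differences. Deadpan identifies the neuroblasts, while whole hemispheres and blind scoring guard against selective counting.

What remains is sampling variation, including variation between crosses, which the proposed repeat addresses. Assuming an ordinary t interval with brains as the units, a half-width of 16 points with eight per group implies an SD of about 15 points. If I take ten points as the smallest loss worth detecting, that calls for roughly 36 brains per construct for 80% power at a two-sided 5% level. A small pilot estimates variance loosely, and siblings may resemble each other, so I would treat that as a minimum.

I am confident that the larger repeat is the right first step, with no preliminary experiment needed. I would aim for about 48 brains per construct across six independent crosses each, run in parallel with the driver-only group, and account for cross in the analysis.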